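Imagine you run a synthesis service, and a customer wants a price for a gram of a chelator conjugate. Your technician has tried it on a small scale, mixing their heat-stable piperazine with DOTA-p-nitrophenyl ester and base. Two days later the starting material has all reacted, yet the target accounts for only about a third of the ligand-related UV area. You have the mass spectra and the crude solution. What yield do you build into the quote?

If you said a third, you may be pricing a reaction that hasn't been finished. Look at the other peaks. Your target weighs the amine plus 386.18. Do you see that mass plus 121.02, once, twice or three times over? Then you have target with extra p-nitrophenyl groups on its chelator, and heat will take them off. Go straight to the column and you charge your customer for product you poured away.

So stir that solution at 70 °C for about three hours. Do it while the base is still there, before you evaporate or add acid. Run the LC-MS again, and watch those peaks fall as the target rises. If they hang on, keep going, check hourly, and stop if anything decomposes. Then purify, weigh, and quote from that yield.

Don't promise a tripling. Nitrophenyl groups absorb UV, purification has losses, and the gain is something you have to measure yourself. And remember the boundaries: with no adducts you skip the heating, and you would never do this to an antibody.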